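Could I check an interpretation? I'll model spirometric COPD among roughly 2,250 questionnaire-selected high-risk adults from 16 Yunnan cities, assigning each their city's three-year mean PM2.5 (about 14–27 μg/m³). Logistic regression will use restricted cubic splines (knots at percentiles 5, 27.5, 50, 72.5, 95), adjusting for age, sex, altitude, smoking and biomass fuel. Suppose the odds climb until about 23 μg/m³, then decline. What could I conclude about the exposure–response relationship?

Although there are about 2,250 participants, there are at most 16 distinct exposure values. A five-knot spline spends four parameters on those 16 points, which gives it considerable freedom to follow the peculiarities of individual cities.

The first concern is the support for the downturn. An average city contributes about 140 people, or 6% of the sample, so the top knot may well sit at the most polluted city's value. The region above 23 μg/m³ could contain hundreds of people yet only a few cities. Constraining the tail to be linear limits wild bending, but one or two cities with low prevalence can still tilt it downwards. Ordinary logistic regression treats their residents as independent, so its confidence band and nonlinearity test would probably overstate the evidence.

Such city differences are also likely to be large enough. Occupational dust, previous tuberculosis, spirometry quality and recruitment all vary locally and are not removed by the listed adjustments. For illustration, a prevalence of 18% rather than 25% lowers the odds by about a third, which is enough to draw a convincing decline and is quite plausible between sites.

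Questionnaire selection adds a further distortion. If eligibility depends on symptoms and risk factors, people in polluted cities may qualify through irritant cough despite having less underlying COPD risk. The size of this bias is uncertain, and it is probably secondary to the city effects.

The supportable conclusion is that adjusted COPD odds among these selected adults were lower in the few most polluted cities than in those near 23 μg/m³. The downturn most likely reflects city differences and does not establish a peak, saturation or protection, while even the rising limb is only a between-city association. The next steps are to plot the 16 adjusted city estimates, refit with a city random intercept, compare linear and three-knot models, and omit each city in turn.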